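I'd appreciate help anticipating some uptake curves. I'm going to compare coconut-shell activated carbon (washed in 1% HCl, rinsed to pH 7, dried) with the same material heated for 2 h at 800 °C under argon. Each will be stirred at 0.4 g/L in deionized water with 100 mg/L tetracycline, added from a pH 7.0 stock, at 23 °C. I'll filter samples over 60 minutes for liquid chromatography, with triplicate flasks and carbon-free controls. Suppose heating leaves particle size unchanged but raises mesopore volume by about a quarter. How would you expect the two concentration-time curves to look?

Coconut-shell carbon is mostly microporous, and tetracycline, at roughly a nanometre across, enters those pores slowly or is excluded. Uptake within an hour therefore depends heavily on mesopores, which provide both accessible surface and routes into the particle. Heating to 800 °C under argon also removes acidic oxygen groups, leaving a more hydrophobic surface that generally favours adsorption of aromatic molecules.

That surface is more basic too, and your water is unbuffered, so could the pH rise enough to cancel the gain? It would need to go well above tetracycline's second pKa, about 7.7, with the carbon also becoming negatively charged. With only 0.4 g/L of washed carbon and some buffering from the drug itself, the drift should be modest, and the heated surface should stay near neutral or positive. I wouldn't expect it to reverse the order.

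Both curves should fall fastest in the first 5 to 15 minutes or so, then decline more gently as diffusion into the particles becomes limiting. The heated carbon should give the steeper decline and the lower concentration at 60 minutes, while the carbon-free controls stay close to 100 mg/L. Neither carbon will necessarily have reached equilibrium.

Each 10 mg/L drop corresponds to 25 mg/g adsorbed, so complete removal would require 250 mg/g, and I'd expect tetracycline to remain in both sets of flasks. The advantage need not be exactly a quarter, because pore access and surface chemistry both contribute.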